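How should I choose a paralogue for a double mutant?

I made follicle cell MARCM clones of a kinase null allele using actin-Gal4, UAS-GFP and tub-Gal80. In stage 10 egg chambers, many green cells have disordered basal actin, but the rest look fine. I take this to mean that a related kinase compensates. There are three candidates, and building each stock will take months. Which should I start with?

Most people would rank the paralogues by ovarian expression, but there may be no compensation to explain. From stage 6, non-mutant cells can turn green, probably because actin-Gal4 overwhelms Gal80. The evidence is thin, so check matched flies lacking FLP.

Before building doubles, score before stage 6 if your defect shows there. Otherwise, repeat stage 10 with clones marked by loss of ubiquitin-driven RFP. Damage can erase markers and staining from healthy-looking cells, so separate ovarioles with needles, pipette only after fixation and look for twin spots. Pursue paralogues if confirmed mutants still look normal.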